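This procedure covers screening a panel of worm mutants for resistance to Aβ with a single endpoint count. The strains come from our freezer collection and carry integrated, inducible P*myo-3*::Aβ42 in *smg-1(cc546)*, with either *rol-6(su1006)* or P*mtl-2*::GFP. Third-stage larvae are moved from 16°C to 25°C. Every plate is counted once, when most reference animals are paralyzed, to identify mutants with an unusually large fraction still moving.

1. Sort the panel by marker, and give each group a reference with that marker. Rollers reach paralysis later than GFP animals with the same construct, although the evidence goes no further than anecdote. A count timed to a GFP reference could therefore turn ordinary Rollers into hits.
2. Shift each group together, and time its count by its own reference. Repeat on other days, because a single count is sensitive to small timing differences.
3. Blot each candidate and its reference at 24 hours, since a shared marker doesn't guarantee equal expression. Use 20 μg per lane, detect with 6E10 and express the summed lane relative to total protein. Similar signals cover only that moment, so slower induction is still possible.
4. Retest important candidates in an independent pair bearing the other marker. An effect in the same direction makes a quirk of one line less likely.
5. Set aside candidates with unequal Aβ as confounded, and advance those that repeatedly outlast their own reference at similar Aβ levels.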